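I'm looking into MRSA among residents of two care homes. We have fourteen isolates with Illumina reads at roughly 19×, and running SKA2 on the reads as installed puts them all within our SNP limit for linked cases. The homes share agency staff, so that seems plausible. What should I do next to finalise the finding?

Running with defaults is customary, but at 19× the minimum k-mer count of 5 throws away real variants along with errors. Over half the SNPs in an alignment may disappear, which could falsely link your two homes.

Run `ska cov` at your chosen k, including the lowest-depth isolates, and pick a cutoff from the fit and histogram trough, likely 3. Rebuild from the reads with that `--min-count`, which should retain roughly 90% of SNPs. Losses in real pairs are uncertain, so recompute the distances and see whether the link holds before reporting it.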